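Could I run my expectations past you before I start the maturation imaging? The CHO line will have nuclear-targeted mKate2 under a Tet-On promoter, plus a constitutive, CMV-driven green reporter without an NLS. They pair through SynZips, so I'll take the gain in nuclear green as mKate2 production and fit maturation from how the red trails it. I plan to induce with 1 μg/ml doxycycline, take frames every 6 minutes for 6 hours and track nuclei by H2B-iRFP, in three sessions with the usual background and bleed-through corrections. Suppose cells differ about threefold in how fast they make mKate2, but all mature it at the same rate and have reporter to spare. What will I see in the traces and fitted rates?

Let's put the clocks side by side. The green reporter is already fluorescent when induction starts, SynZip pairing should take seconds to minutes, and nuclear import takes roughly minutes. Red maturation takes roughly tens of minutes to an hour or so. Green can therefore report new protein well before it turns red, and 6-minute frames over 6 hours should resolve the gap.

We might worry that a small reporter without an NLS already diffuses into the nucleus. That gives us a starting baseline, but captured reporter is retained while the free pool re-equilibrates, so the gain remains approximately proportional to mKate2 made. Exchange would have to be nearly as slow as maturation to distort the fit badly. With reporter to spare, even the fastest producers won't flatten their green traces by exhausting it.

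Could doxycycline itself move the green signal? An ordinary CMV promoter has no tet operators, and 1 μg/ml is a routine dose with no evident route to sending the reporter into the nucleus. The green pool also turns over on a timescale of roughly a day, so even a 10% change in its synthesis would shift it by only a few percent in 6 hours. That is small beside the recruitment expected in well-induced cells.

So we should see an induction delay, very roughly an hour, followed by rising nuclear green and then rising red. Slopes in both channels will span about threefold across cells, but red will trail green by the same interval, approaching the mean maturation time, 1/k, once the rise is steady. Scaling for amplitude and aligning onset should make the traces nearly overlap. Fitted production rates will vary about threefold, while fitted maturation rates will cluster around one value with no real dependence on production, and somewhat more scatter in the dimmest cells.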